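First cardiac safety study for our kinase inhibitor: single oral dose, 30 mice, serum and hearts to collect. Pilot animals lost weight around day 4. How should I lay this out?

I'd use vehicle and the highest tolerated pilot dose, each collected at 24 hours, 48 hours and day 4, giving five mice per group. Troponin can rise while mice look well and normalize before they sicken, so the early points look for release, while day 4 covers lesions and weight loss. This timing varies between labs and may differ for your compound, so check it with spare mice, starting at 6 to 8 hours. Use one sex and randomize by weight. With more animals, add a third of the dose or a day 7 recovery point.

Weigh daily, check twice daily from day 3, and agree humane endpoints beforehand, typically 15 to 20% weight loss.

Bleed terminally from the vena cava, since cardiac puncture can raise troponin, and freeze serum aliquots at -80°C for high-sensitivity troponin I. Weigh hearts, normalize to tibia length, and fix in formalin for 24 to 48 hours for blinded H&E scoring. Normal H&E doesn't overrule raised troponin, so save a piece in glutaraldehyde for electron microscopy.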